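One bright dot in a cell image can conceal several silica nanoparticles. Without serum, particles that look dispersed in the medium form large clumps on cells. Serum prevents these, probably by coating the particles. More generally, a simpler liquid may lack whatever keeps units apart, leaving us measuring groups.

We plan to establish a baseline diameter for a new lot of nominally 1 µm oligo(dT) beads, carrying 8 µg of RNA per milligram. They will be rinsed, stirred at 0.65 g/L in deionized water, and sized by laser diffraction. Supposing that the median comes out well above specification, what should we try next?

The method takes each object for one unit, so any joining inflates the apparent size.

| Cell imaging | Bead sizing |
|---|---|
| Nanoparticle | Loaded bead |
| Bright dot | Scattering object |
| Serum-free medium | Water |
| Serum protein | Probably SDS, when present |

We could thus reject a good lot as oversized.

**Learn this fact, since salt screening predicts the opposite.** In water, loaded beads approach 3 µm within minutes at this concentration, and 6 µm at 4 g/L, probably through RNA interactions. Vigorous stirring doesn't prevent it. In high-salt buffer with SDS, they remain near 1.1 µm.

**Try next.** Transfer them to Tris buffer with 0.5 M LiCl and 1% SDS. Probe-sonicate for one minute at about 50 kW/m³, measure at once and every five minutes, and verify single beads microscopically.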